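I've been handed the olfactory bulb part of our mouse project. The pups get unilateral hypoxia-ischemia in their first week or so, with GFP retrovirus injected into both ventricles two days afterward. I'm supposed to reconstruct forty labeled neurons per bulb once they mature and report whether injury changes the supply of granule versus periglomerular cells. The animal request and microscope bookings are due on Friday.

A conventional retrovirus marks only the cells it can reach while they are dividing, so my yield starts with whatever is cycling on injection day. That mostly means progenitors, the very cells this insult kills. I can't count on the few hardy stem cells to make up the difference yet, and should prepare for a sparser injured bulb.

I'm extrapolating from slim rat evidence, though. I'll request pilot mice and hypoxia-only shams, then count subventricular GFP cells 48 hours after injection. Injured divided by contralateral gives me R, and I'll book 1/R times the search effort. A value near one third would mean triple the sections for my forty neurons.

For the final comparison I need a new R from the mature bulbs, because migration and survival intervene. Each subtype's count ratio is that R times its injured fraction over its contralateral fraction. Periglomerular cells could gain share while falling in number, so I'll show both. I also won't call that a fate change while selective death could explain it.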